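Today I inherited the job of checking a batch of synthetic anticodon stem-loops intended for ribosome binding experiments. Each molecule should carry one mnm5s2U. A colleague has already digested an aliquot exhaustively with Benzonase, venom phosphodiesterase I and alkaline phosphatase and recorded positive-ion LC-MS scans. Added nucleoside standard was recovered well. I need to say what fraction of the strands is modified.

I could wrongly fail this batch by counting only free nucleoside. Exhaustive digestion can divert some mnm5s2U into an unidentified product 154 Da heavier, even with little dinucleotide left and good spike recovery. Evidence is thin, so I'll check our files at every retention time for m/z 458.1 ± 0.2, besides 304.096 (free) and 610.121 (dinucleotide with uridine). After verifying isotopes, base fragments and a clean enzyme blank, I'll total the forms, dividing each area by its own response factor. Substantial forms that I cannot calibrate make my modified fraction only a minimum.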